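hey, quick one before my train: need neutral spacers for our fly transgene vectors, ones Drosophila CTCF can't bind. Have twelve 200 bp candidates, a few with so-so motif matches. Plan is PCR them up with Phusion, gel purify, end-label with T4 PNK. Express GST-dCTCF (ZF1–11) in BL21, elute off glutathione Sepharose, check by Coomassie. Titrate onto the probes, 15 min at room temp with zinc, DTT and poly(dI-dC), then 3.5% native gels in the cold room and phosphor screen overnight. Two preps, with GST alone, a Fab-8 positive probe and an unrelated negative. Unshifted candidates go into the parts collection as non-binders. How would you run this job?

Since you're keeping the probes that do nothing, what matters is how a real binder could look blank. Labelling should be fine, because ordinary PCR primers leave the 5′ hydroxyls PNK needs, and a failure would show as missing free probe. Fab-8 will expose a dead prep or bad binding conditions. The assumption left untested is that a fragment's failure to bind means intact CTCF would fail too, and one positive probe can't establish that for twelve other sequences.

On principle alone, ZF1–11 looks adequate, since it contains the DNA-binding domain. It is only by experiment with the fly protein, and on limited evidence, that the fingers have been found to leave some real sites unshifted, although full-length CTCF binds them. How often, and why, is unclear, but that error would put a binding spacer into your collection.

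Swap in full-length GST-dCTCF, which can be purified active from bacteria, and confirm that it's intact. Keep your controls, start the titration near 0.2 µg, and accept only candidates that never shift across a range that shifts Fab-8.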